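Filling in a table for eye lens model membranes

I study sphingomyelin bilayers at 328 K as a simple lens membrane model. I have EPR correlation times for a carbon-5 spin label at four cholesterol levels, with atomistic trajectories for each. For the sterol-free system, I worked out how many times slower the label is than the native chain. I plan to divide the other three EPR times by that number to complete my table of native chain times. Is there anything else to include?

Your divisor comes from the one membrane with no cholesterol, and cholesterol can change that divisor. In fluid DPPC simulations, it roughly doubles the gap: the upper-chain label slows, while the native segment becomes more ordered at almost the same correlation time. A constant divisor would pass the label's slowdown on to your lipids.

Work out each row from its own trajectory. Take unit vectors u along the cross product of the label's two N–C bonds and along that of the two C–H bonds at the matching native carbon. For each, calculate C(t) = ⟨P2(u(0)·u(t))⟩ across molecules and time origins, with P2 the second Legendre polynomial. Make sure it plateaus, then fit (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S². Give order, S, and effective time, wτ1 + (1 − w)τ2, separate columns. Deriving one from the other with a fixed-diffusion cone model would build in a speed-up.

Findings differ among labs, and sphingomyelin may behave differently, so see whether your divisor drifts and test the native times against NMR relaxation.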